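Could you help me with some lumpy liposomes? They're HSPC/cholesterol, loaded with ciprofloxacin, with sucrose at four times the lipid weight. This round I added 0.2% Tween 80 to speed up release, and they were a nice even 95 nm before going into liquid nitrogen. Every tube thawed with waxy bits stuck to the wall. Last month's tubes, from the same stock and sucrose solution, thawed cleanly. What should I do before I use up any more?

The Tween 80 is the likeliest cause. It's the one thing you changed, and it can make these liposomes clump on freezing despite ample sucrose. The waxy bits are probably agglomerated lipid. Polysorbate 20 and Brij 30 are better tolerated, though why is unclear, so test-freeze any substitute.

Freezing also crystallizes ciprofloxacin inside the vesicles, leaving less dissolved to drive release. Even a compatible surfactant then mainly adds a burst of free drug, with the rest releasing at roughly half the unfrozen rate. For faster release throughout, I'd refrigerate the stock and add 0.2 to 0.4% polysorbate 20 on the day, under hypotonic conditions.

Before committing more stock, run these small aliquots at the same lipid and sucrose concentrations:

- Freeze one without surfactant. If it thaws cleanly, your stock, sucrose and freezing method are fine.
- Freeze one with 0.2% Tween 80, which should reproduce the lumps.
- Keep one with 0.2% Tween 80 in the fridge. If it also clumps, the surfactant is destabilizing the vesicles even without freezing.
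- Freeze one without surfactant, then add it after thawing. This should avoid lumps, but release may stay slow.

Compare appearance, size and free ciprofloxacin, since a clear sample can still have leaked. When adding surfactant, use a diluted stock, mix as you go and keep the wait consistent, perhaps 30 minutes, because release depends on contact time.

If the tubes must be frozen ready to use, try polysorbate 20 at 0.05%, 0.1% and 0.2%, and record the surfactant to lipid ratio, which matters more than the percentage. Inspect on thawing and 30 minutes later, and choose by free drug after thawing, since most leakage happens during freezing and thawing. More sucrose is unlikely to be the answer, as four times the lipid weight is normally ample.

Should the surfactant-free control clump too, check the stock's size and pH and the sucrose solution for deterioration, then confirm that fill volume and thawing match last month's.

Don't use the lumpy tubes for release work, even after filtering, because their dose and encapsulation will have changed. Measure release promptly after thawing good tubes, alongside an unfrozen control, as the size of these effects depends on your formulation.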